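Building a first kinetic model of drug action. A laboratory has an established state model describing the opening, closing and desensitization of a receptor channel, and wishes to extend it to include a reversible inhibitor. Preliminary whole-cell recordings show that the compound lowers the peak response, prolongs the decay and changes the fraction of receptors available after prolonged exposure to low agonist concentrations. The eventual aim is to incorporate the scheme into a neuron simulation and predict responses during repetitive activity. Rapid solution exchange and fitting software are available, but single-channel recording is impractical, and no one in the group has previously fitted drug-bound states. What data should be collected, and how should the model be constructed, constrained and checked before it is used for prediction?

Keep the established rates fixed and add the fewest drug-bound states that explain the data. A smaller peak with slower decay suggests starting with an open-channel blocker that hinders closing and desensitization. Compare it with trapping block and allosteric binding.

First confirm that the original model fits your own controls. Then collect the following at four or five concentrations spanning 0.1 to 10 times the IC50, with washouts and about six cells each:

- Jump drug on and off during agonist to constrain binding rates, watching for rebound currents.
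- Compare preapplication with coapplication at low and saturating agonist to test resting-state binding and competition.
- Measure deactivation, steady-state availability and paired-pulse recovery to constrain bound-state gating.
- Repeat key protocols at two or three voltages spanning the neuron's range to detect pore block. If the compound is charged, check peak, decay and availability separately, since one gating effect may fade along with block while another persists.

Fit all traces together, including the measured solution exchange time. Enforce microscopic reversibility, keep association rates below the diffusion limit, and let bound-state rates differ from control only when necessary. Use multiple starting guesses and bootstrap across cells. Fitting simulated data first is good practice and reveals which rates are recoverable.

Finally, predict trains withheld from fitting, at the frequencies and temperature of the intended simulation. If several schemes survive, run them all in the neuron model and test experimentally where they disagree.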